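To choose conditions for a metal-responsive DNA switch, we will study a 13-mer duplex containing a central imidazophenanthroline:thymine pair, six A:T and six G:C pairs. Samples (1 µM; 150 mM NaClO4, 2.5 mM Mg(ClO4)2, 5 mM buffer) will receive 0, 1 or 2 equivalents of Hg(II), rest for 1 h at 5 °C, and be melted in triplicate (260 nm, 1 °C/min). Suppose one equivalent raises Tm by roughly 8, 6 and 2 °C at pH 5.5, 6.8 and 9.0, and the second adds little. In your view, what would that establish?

Your mercury could reach the intended pair, bind elsewhere on the DNA, or remain in solution. Phosphate binds Hg(II) weakly, and 1 µM adds negligible screening beside your sodium and magnesium. The six other thymines are more credible competitors, but reaching their N3 means opening A:T pairs, which would generally destabilise the duplex. They may capture some mercury as strands melt, trimming the shift. To explain an 8 °C gain that levels off at one equivalent, however, natural bases would need to form one strong, stabilising site, and your central pair is much the likelier candidate.

In solution, perchlorate barely competes, but hydroxide increasingly does as pH rises. That could explain the smaller effect at pH 9 despite easier thymine deprotonation. It also means the shifts measure net duplex stabilisation and cannot be read directly as binding constants.

You would have established pH-dependent stabilisation by Hg(II), essentially complete at one equivalent, which is good evidence for a single mercury-mediated imidazophenanthroline:thymine pair. Melting alone would not give its coordination geometry or demonstrate reversible switching. For the switch, choose one equivalent at pH 5.5 for the largest response, or pH 6.8 to retain most of it near neutrality.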